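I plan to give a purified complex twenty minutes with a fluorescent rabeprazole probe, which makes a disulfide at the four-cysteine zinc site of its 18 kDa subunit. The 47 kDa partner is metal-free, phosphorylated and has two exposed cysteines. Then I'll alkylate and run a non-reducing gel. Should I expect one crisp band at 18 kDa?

Your tag has an exchangeable attachment and time to use it. Labels that can migrate make bystanders look active, much as a fluorescent protein leaking between root cells suggests gene expression in cells that only received it.

Your bystander is the partner, whose thiols can attack the disulfide. You may well get a weak, fuzzy 18 kDa band plus one at 47 kDa, falsely suggesting a second target. Alkylating afterwards won't send the probe back.

Move that step to the front. Treat 0.2 mg/mL protein with an equal volume of fresh 40 mM N-ethylmaleimide for ten minutes. The zinc-bound cysteines largely withstand this and remain probe-reactive. Without removing the blocker, add probe to 1 µM, and cut your twenty minutes to 2.5 before adding non-reducing sample buffer.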